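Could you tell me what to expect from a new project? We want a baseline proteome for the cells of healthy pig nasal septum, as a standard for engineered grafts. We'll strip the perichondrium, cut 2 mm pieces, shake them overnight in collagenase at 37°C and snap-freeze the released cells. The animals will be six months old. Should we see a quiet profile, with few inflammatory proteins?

Your cells will have a whole night to notice that their tissue is being dismantled. Whenever preparation leaves cells alive, their reaction to it can pass for their ordinary condition. The protist Tetrahymena, held under a coverslip, can develop bodies that resemble normal compartments but are possibly products of stress.

Your equivalent of that confinement is the shaking flask. Joint chondrocytes emerge from it with much more HMOX1, NOS2 and MMP3. I suspect that yours would look inflamed too, and a stressed graft might then seem to match healthy tissue.

I would stop the cells first, instead of trying to outrun them. Give the fresh pieces 2 hours in 0.1% paraformaldehyde at 4°C, wash, and then digest. Joint cartilage remains digestible and gives some 7,000 quantifiable proteins. For septum, test halves from several pigs, fixed either before or after digestion. If fixing first lowers those three markers and keeps adequate coverage, build your standard that way.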